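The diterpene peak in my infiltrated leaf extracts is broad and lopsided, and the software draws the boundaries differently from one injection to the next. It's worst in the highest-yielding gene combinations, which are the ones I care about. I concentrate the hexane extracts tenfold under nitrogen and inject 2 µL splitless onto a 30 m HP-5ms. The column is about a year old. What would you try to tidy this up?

You're most likely overloading the column, since the best producers give the worst peaks. Dilute one bad extract tenfold and inject 1 µL. If the peak sharpens, drop the nitrogen step, or use a 10:1 to 20:1 split. A standard 0.25 mm, 0.25 µm column starts to overload at roughly 50 to 100 ng per compound, giving a slow rise, steep fall and slightly later apex.

If dilution doesn't cure it, work through these:

- Broad or split peaks suggest an injection problem. Stay at 1 µL to keep the vapour within the liner, use a deactivated single-taper liner with wool at 250 °C, and start the oven at about 50 °C to focus the hexane. Open the purge after about a minute.
- Tailing suggests active sites from leaf residue, especially with hydroxylated diterpenes. Change the liner and septum, then trim 30 to 50 cm from the inlet end. If only alcohols or acids still tail, silylate the dried extract with MSTFA.
- A persistent shoulder may be a coeluting isomer or host compound. Compare spectra across the peak and slow the ramp there to 3 to 5 °C/min. If you're making taxadiene in N. benthamiana with HMG-CoA reductase (HMGR), also run leaves given HMGR without the synthase. It can raise a host compound that elutes just ahead of taxadiene and shares its main ions, inflating the apparent yield.

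I'd replace the column only if a dilute standard still looks poor after that maintenance. Once the shape is good, recalibrate, fix the integration settings and rerun your best combinations, as their measured yields may change.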